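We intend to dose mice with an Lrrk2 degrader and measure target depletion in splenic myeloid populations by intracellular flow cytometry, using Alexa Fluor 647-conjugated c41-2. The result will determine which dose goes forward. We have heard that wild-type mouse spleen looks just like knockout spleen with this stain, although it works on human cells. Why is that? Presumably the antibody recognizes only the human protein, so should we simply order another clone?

Depletion can be measured only when untreated cells stain above background, and wild-type splenocytes do not with this reagent. The reason is that they hold too little Lrrk2. The antibody does detect mouse Lrrk2, and seems to bind it about as well as the human protein. Cultured mouse macrophages, however, contain roughly a fifth of the human amount. A different clone could help, but buying one is a gamble until it has been tried against knockouts.

1. Pilot two or three wild types and knockouts in one run, with spleen cells from WT-Lrrk2 BAC mice (JAX 012466). These overexpress unmutated mouse Lrrk2 and stain above background, so they show whether the stain is working. Add any alternative clone here.
2. Titrate on live CD45-positive, CD11b-positive cells, since the BAC signal is detectable in myeloid cells.
3. Unless a stain separates wild types from knockouts, use BAC mice for both vehicle and degrader groups. This choice matters most, because with no baseline signal an effective dose and a useless one look identical.
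4. Process knockouts in every run. For each population, subtract the knockout median fluorescence from each BAC median, since background left in the values understates depletion.
5. Calculate the fraction remaining as (treated median − knockout median) / (vehicle median − knockout median), which scales the result to the available signal.
6. Report depletion of overexpressed Lrrk2, as the dose needed at native levels is not necessarily the same.
7. If the dose decision requires native protein, try immunoblotting wild-type cells with N241/34. It detects Lrrk2 in cultured wild-type macrophages, so check it on your spleen lysates with a knockout lane.

For this flow study, run the pilot and budget for BAC vehicle and dose groups, with knockouts alongside.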